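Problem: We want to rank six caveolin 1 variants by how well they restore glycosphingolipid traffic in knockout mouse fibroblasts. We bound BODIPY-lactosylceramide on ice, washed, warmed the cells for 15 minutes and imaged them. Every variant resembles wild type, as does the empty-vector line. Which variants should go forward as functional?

Likely cause: The assay cannot rank anything until empty vector differs from wild type. Caveolae bud slowly, and other routes probably dominate early uptake. Missorting takes hours of lipid excess to emerge.

Remedy:

1. Keep 5 µM albumin-complexed probe on the cells for 3 hours at 37 °C. Extending the chase after cold binding supplies no extra lipid.
2. Wash and chase for 1 hour at 37 °C, adding 20 nM LysoTracker Deep Red near the end.
3. Image live. For each cell, divide background-corrected BODIPY intensity within the LysoTracker mask by whole-cell intensity.
4. Retain your brief labeling as a control in which all lines should match.

Expect a perinuclear pool in wild type and bright lysosomal puncta with empty vector. Rank variants by how far they return the lysosomal fraction toward wild type, at comparable expression levels.

Check first: The evidence is largely qualitative, and results from other labs are mixed. Confirm that several knockout clones show the defect and that normal caveolin 1 corrects it before scoring variants.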